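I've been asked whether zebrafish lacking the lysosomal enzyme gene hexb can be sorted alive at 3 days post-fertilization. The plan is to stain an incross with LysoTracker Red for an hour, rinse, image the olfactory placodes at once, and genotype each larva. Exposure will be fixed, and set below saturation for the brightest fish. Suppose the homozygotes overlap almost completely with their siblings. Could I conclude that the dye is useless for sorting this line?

A saturated camera could flatten a real difference, but the exposure setting rules that out.

What bothers me is having a single observation, taken at the end of loading. How much a compartment takes in and how long it holds on are separate properties. Two populations can match on the first and differ widely on the second, and an early snapshot won't reveal it.

My images would describe uptake in mutants and siblings alike. Overlap would show only that immediate sorting fails, and I might be discarding a good method. That would be the mistake with npc1 nulls of the same age. They are scarcely brighter than siblings after staining, but remain bright in the placodes after two hours in clean water, when the siblings have faded. Their enlarged lysosomes are probably responsible, though I can't assume that hexb mutants share the behaviour.

Before concluding anything, I'll return the larvae to dye-free water, dark and at 28.5°C, and image again at one, two and three hours beside stained wild types. Then I'll genotype them all, and see whether any that stayed bright are the homozygotes.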